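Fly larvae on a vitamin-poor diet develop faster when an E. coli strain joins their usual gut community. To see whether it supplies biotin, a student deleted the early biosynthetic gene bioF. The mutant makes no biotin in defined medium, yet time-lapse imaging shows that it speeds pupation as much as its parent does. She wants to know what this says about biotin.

Most people would cross biotin off. But consider where it comes from:

Output = downstream conversion efficiency × (internal precursor + imported precursor).

Deleting bioF zeroes only the internal term. Defined medium zeroes the imported term, so output vanishes there. In the gut, neighbors may supply desthiobiotin, which BioB still converts to biotin.

Therefore, zero the multiplier. Delete bioB in the same parent and compare all three strains in larvae, checking colonization. Also measure biotin in cultures with and without desthiobiotin. If only the bioB mutant loses the benefit and fails to convert desthiobiotin, borrowed precursor is the likely explanation.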